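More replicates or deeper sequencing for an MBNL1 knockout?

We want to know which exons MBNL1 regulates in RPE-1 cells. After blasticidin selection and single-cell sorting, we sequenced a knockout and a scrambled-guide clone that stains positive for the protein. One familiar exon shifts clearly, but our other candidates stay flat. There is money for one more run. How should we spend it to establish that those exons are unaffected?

Best answer: A knockout comparison measures only the effect of the protein that the control actually contains. A clone can come out of Cas9 selection staining positive but expressing much less than the starting line. An exon that needs a trace of MBNL1 would still shift, while one that needs the normal supply could stay flat at any sequencing depth.

Run a quantitative western before spending anything. Load a ladder of parental lysate dilutions next to several scrambled clones and the knockout, and correct for loading. Then use your run on parental cells, controls that approach their level, and the knockout. Compare inclusion fractions, since junction counts also track expression, and verify several known exons by RT-PCR.

Follow up with stepped re-expression to the parental amount and a brief knockdown in unedited cells. Low expression in controls rests on evidence from a single line, and compensation, for instance by MBNL2, could also flatten your results. If the control proves normal, known exons respond and the knockdown agrees, you can reasonably report little effect on the rest in these conditions.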